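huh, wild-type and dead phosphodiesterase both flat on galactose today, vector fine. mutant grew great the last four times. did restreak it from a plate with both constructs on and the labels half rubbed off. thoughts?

My bet is that you picked wild type, or a mixture dominated by it, from that shared plate. Four good runs and a healthy vector control make the restreak the obvious suspect.

- Go back to the mutant's frozen stock, or retransform from verified plasmid, and take two or three single colonies. Spot them beside today's supposed mutant, wild type and vector on selective glucose and galactose. If only the fresh mutant and vector grow on galactose, the restreak was the problem.
- For a direct answer, PCR the insert from today's streak and sequence across the mutation. Wild-type sequence confirms the swap, and double peaks suggest a mixture. A digest is quicker if the mutation changes a restriction site.
- Check today's glucose plate, if you have one. If the mutant is flat there too, suspect a poor inoculum or the wrong selection, and repeat from fresh cultures.

If a fresh, verified mutant also fails only on galactose, compare the medium batch, temperature and pregrowth with your earlier runs. Stronger induction can make even an inactive protein toxic while leaving the vector unaffected.

I wouldn't count today's result against the mutant. Retire the shared plate and give each construct its own, labelled on the base.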